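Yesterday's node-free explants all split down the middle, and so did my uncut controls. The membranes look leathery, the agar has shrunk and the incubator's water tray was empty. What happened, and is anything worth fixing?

They almost certainly dried out. With the tray empty, the agar lost water and the membranes tightened, pulling the tissue apart. The uncut controls splitting too means there's no reason to blame your surgery.

I wouldn't fix this batch for analysis, since tearing and salt stress make both domain sizes and gene expression unreliable. At most, keep a couple of the healthiest in 4% paraformaldehyde for staining practice.

For the next run:

1. Refill the tray with sterile distilled water and let the incubator settle overnight at 37.5 to 38°C. Check it with a separate thermometer, because overheating or a poorly sealed door could have emptied the tray.
2. Discard the shrunken plates and pour fresh ones, keeping spares sealed in the fridge for no more than about a week.
3. Put the lidded dishes inside a closed box lined with wet paper towel, away from the fan. This protects them even if the tray runs dry again.
4. Keep dishes covered between operations, and make topping up the tray part of setting eggs.

Try three or four uncut embryos overnight before spending another day operating. If they still split on moist, full-thickness agar, the next suspect is excessive membrane tension, so mount them flat without stretching as you lift the filter paper.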